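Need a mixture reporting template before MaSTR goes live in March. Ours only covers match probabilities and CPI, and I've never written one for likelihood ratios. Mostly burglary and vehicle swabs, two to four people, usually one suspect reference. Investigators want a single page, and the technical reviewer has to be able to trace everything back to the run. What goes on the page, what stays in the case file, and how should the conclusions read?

I'd put these on the page:

1. Case and item identifiers, MaSTR version and run ID.
2. Assumed contributor number and both propositions, noting if another plausible number changes the conclusion.
3. The Overall LR, named explicitly, population used and verbal scale.
4. A caveat that it doesn't address how or when DNA arrived.
5. Authorisation and date.

Don't report MaSTR's Simple LR, even if labelled "sub-source", as it can falsely support inclusion when you overcount contributors. Confirm both definitions in your version.

Keep electropherograms, contributor reasoning, settings, frequencies, theta, diagnostics and all runs, including rejected ones, in the file.

Write, for example: "The DNA results are [Overall LR] times more likely if they originated from [suspect] and two unknown, unrelated people than from three unknown, unrelated people. This provides [verbal qualifier] support for the first proposition."

For LRs below 1, report the reciprocal with the propositions reversed. Add stock wording for excluded, uninformative and unsuitable results, then check everything against your accreditation requirements.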